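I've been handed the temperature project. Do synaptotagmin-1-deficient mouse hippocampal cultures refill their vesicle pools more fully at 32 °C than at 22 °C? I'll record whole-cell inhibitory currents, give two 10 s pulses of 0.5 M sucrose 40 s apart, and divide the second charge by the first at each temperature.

Both responses pass through one pipette connection, whose resistance roughly doubles between sucrose pulses in these cultures. Electrically, that should make recovery look poorer. I can't assume the rise matches across temperatures.

I'll cancel pipette capacitance and measure resistance before each pulse, dividing a 5 mV step by its peak transient current. Then I'll compare the rises and voltage errors (current times uncompensated resistance) between temperatures, since a mismatch could mimic a temperature effect. Unless errors are negligible against the driving force, I'll present my ratios only as rough relative recovery.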